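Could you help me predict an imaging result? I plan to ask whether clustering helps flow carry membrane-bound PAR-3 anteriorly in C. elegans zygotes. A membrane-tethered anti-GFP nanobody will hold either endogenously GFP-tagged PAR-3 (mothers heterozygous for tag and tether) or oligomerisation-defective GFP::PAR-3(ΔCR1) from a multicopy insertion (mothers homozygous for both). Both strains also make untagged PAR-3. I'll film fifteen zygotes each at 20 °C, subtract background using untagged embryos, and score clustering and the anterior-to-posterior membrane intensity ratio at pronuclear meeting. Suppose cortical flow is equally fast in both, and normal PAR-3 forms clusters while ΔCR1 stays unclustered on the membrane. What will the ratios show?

Let's imagine we get a misleading comparison even though flow, clustering and background subtraction all look fine. What could those checks have missed?

We might first suspect the tether. If it held ΔCR1 on the membrane for minutes with little diffusion, flow could carry monomers too, and both ratios would rise. Flow moves at roughly 0.1 µm per second, so a molecule needs minutes to travel a useful distance. A single lipid-binding anchor typically diffuses at very roughly 1 µm² per second and often detaches within seconds, which spreads out most of what flow collects. A cluster holds many anchors, stays on longer and couples better to the cortex. To erase the difference, our tether would have to make a monomer nearly as persistent and immobile as a cluster, which is unlikely.

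Next we have dosage. The ΔCR1 mothers carry a multicopy transgene and two tether copies, so their embryos may have more uniformly tethered GFP. A ratio cancels overall brightness, but it doesn't cancel an added uniform pool, and untagged embryos can't reveal one. This could exaggerate the gap. To create the whole gap, though, it would have to hide a strongly segregating ΔCR1 population, and we have little reason to expect one without clusters. Comparing ratio with brightness across embryos would help us size this effect.

Could untagged PAR-3 carry ΔCR1 along? Deleting CR1 removes the main route into those oligomers, and we've supposed that ΔCR1 stays unclustered, so any hitchhiking should be minor.

We should therefore see an anterior-to-posterior ratio clearly above one for normal PAR-3, and a lower ratio, nearer one, for ΔCR1. Some residual anterior enrichment of ΔCR1 would be unsurprising. The result would support clustering helping flow-driven segregation, although the exact size of the gap may partly reflect dosage.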